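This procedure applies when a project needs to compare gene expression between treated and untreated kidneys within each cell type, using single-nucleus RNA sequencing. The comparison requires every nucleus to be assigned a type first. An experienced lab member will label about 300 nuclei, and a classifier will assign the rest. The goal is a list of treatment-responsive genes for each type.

Misassigned nuclei mix one type's expression into another's, so the gene lists depend on which nuclei train the classifier.

1. **Remove doublets first.** Handling them separately leaves you free to label difficult nuclei.
2. **Label 20 starting nuclei.** Cycle through the expected types, taking the remaining nucleus with the highest mean marker expression each time. This gives every expected type a candidate.
3. **Fit a random forest** on 20 principal components of scaled, centered log expression. Its class probabilities drive selection.
4. **Label the 10 nuclei with the highest entropy,** calculated as −Σ p log p. Do not retreat to the 75th percentile to dodge leftover doublets, because that consistently trains a worse classifier than random sampling. Skip a nucleus only if it is independently confirmed as a doublet or debris.
5. **Retrain and repeat to 300 labels.** The full procedure consistently outperforms random sampling, although the marker-based start may account for some of that advantage.
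6. **Assign the remaining nuclei,** then run the treatment comparison within each type.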